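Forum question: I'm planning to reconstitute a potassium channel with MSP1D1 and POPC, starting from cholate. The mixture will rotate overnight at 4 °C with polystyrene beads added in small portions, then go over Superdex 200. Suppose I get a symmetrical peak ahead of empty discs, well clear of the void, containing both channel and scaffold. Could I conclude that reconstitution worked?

Best answer: Assembly in a chilled tube raises the question of whether the components can rearrange as quickly as their solubiliser leaves. When they can't, irregular products may result. That is the probable reason why methyl-β-cyclodextrin makes fewer, less uniform discs from cold DOPC or DOPS, even though those lipids are fluid, and why that method calls for 10–15 minutes at about 30 °C.

That explanation requires rapid removal, however. Your beads withdraw detergent gradually, and bead treatment at 4 °C is a standard way of making POPC discs. The cyclodextrin problem gives you no reason to alter it.

So yes, channel and scaffold eluting together at that position would be good evidence of reconstitution. Keep the overnight cold incubation, remove the beads, run the column and pool the centre of the peak.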